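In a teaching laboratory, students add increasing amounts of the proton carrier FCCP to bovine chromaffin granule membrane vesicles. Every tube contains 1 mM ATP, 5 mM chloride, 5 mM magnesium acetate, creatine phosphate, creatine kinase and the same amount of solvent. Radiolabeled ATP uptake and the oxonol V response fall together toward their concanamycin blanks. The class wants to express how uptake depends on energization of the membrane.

Pump-dependent uptake can be written U = F(E, A, C), where E is energization, A is ATP and C is chloride. Assigning a decline to E is unsafe when A or C varies. The chloride optimum increases with ATP, so a new ATP level needs retuned chloride, and above that optimum uptake collapses although much of the potential remains. Introducing sulfate, phosphate or phosphoenolpyruvate would add further inhibition.

Here regeneration holds A constant, C is identical in every tube, and none of those inhibitors is added. The expression reduces to U = F(E), and ordinary normalization applies.

Each count N is the sum of a background B and a term proportional to U. Subtracting the concanamycin blank and dividing by the FCCP-free control cancels the proportionality constant, giving relative uptake u = (N − B)/(N₀ − B). The same reasoning for the dye signal D gives v = (D − Dblank)/(D₀ − Dblank).

Plot u against v, treating v as an uncalibrated index of potential. Their joint decline supports the straightforward reading that FCCP reduces uptake by dissipating the driving force.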